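Anyone testing water would reasonably assume that a colony growing without cysteine, and failing the antibody bead test, cannot be Legionella pneumophila. Yet some environmental isolates do just that, and nobody knows why. Species-specific PCR identifies them, while the conventional rules undercount contamination.

The general difficulty is that a test based on how most members behave will repeatedly miss the same minority.

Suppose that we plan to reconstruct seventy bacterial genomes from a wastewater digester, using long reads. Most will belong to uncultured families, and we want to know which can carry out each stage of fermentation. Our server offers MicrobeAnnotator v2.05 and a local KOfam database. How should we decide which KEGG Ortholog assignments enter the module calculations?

We too must decide membership by resemblance, here through a bit score threshold, and that penalizes unconventional members. A divergent fermentation enzyme is our atypical colony. Reject it, and we may propose that two organisms share a pathway which one performs alone.

Unlike the water test, our tool also has a permissive side. Profiles built from very few sequences carry no threshold, and this version accepts any match to them. We therefore need two corrections.

Use the release's metadata to find and remove thresholdless orthologs. Keep hits that pass the other profiles. Then give unannotated proteins a second hearing in the unfiltered results, requiring half the threshold score and an e-value no higher than 1e-5. If every qualifying hit names one ortholog, assign it. If they disagree, leave the protein unassigned. Only then calculate completeness.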